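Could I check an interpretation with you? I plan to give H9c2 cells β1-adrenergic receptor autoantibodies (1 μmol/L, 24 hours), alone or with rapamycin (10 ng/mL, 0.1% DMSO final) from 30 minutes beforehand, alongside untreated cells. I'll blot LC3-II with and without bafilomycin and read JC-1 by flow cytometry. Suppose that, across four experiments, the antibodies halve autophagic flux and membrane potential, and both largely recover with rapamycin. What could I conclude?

Your flux number starts with LC3-I being lipidated to LC3-II, which is then recycled or degraded in lysosomes. Bafilomycin blocks degradation, so the extra LC3-II it traps estimates throughput, provided the pulse is short and saturating and your lysis recovers membranes. DMSO enters this chain alongside rapamycin, so could it be the rescuer? It would have to nearly double flux. Such effects generally need concentrations approaching a percent or more, whereas your roughly 11 nM rapamycin is ample to inhibit mTORC1. Matching DMSO across groups is tidy, but 0.1% is an unlikely explanation.

JC-1 must enter cells, escape efflux and aggregate in polarized mitochondria. Rapamycin can inhibit efflux pumps, but at roughly micromolar concentrations, and the red-to-green ratio largely offsets modest changes in cell size. Badly injured cells may also be left behind in washes or gating. That would tend to understate the antibody damage, and could mimic rescue only if rapamycin removed many more of those cells, which is unlikely at this dose.

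You could conclude that the antibody preparation suppresses autophagic flux and depolarizes mitochondria in H9c2 cells, and that rapamycin pretreatment largely prevents both. Report the halving as a change in JC-1 ratio, since it isn't linear in voltage. The result supports impaired autophagy contributing to depolarization, although mTORC1 also controls translation and metabolism. To establish that link, test whether Atg5 or Atg7 knockdown abolishes the protection.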